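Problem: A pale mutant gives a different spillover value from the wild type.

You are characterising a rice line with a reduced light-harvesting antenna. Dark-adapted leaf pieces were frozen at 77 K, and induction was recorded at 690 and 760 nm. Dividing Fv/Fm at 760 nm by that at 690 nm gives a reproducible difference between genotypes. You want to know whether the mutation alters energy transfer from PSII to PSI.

Possible cause: The genotypes may send different amounts of direct PSII light into the PSI channel. PSII emission extends as a smooth tail beyond the PSI band, so its share falls to a minimum and then grows again. Your ratio counts that light as transfer. In ordinary leaves, this can make a true fraction of about a quarter look like more than a third.

Remedy: Steps 2 to 4 matter most.

1. Expose both genotypes to weak far-red light for thirty minutes before freezing. This favours State 1, with stronger PSII emission and more spillover than State 2, which dark-adapted leaves can resemble.

2. On fresh, matched, replicated pieces, determine R = Fv/Fm at 690 nm and at 10 nm intervals from 730 to 780 nm. Take an Fm spectrum for each genotype.

3. Detect PSI at the bottom of each trough in R. The usual position, about 750 nm, rests on limited evidence from flowering plants in State 1, so locate it afresh in an antenna mutant.

4. Estimate the residual PSII share, γ, separately for each genotype. Over 730–780 nm, fit R(λ) = γ(λ)R690 + [1 − γ(λ)]RI, where γ(λ) = (a + bλ)/Fm(λ). Least squares supplies a, b and RI, the Fv/Fm of uncontaminated PSI emission. Repeat with a slightly curved, falling tail, expecting γ to shift by a few hundredths.

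5. Reject any fit that misses the trough, puts RI above a measured R, or puts γ outside zero to R/R690. Avoid templates from isolated PSII particles, whose vibronic shoulder can force RI impossibly high.

6. At the chosen wavelength, compute spillover as S = (R/R690 − γ)/(1 − γ), and show its range for γ from 0 to 0.20. Compare intrinsic PSI fluorescence, Fm(1 − R/R690), too, as it is unaffected by γ.

Interpretation: If plausible values of γ erase the difference, altered transfer is not established. The calculation presumes that only PSII emits at 690 nm, that neither photosystem's Fv/Fm varies with wavelength, and that intrinsic PSI emission holds steady during induction. These numbers do not apply at room temperature.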